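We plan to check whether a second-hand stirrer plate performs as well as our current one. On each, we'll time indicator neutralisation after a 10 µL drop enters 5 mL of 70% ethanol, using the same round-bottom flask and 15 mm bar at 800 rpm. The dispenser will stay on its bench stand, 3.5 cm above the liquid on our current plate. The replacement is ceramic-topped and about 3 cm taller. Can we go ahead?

Not quite, because swapping the equipment also changes the gap between outlet and liquid. A drop crossing a wider gap lands faster, and probably sinks into the stirred flow instead of waiting at the surface to be drawn in. Your taller plate will lift the flask until that gap nearly closes. Expect it to look several times worse even if its motor is perfect, so you might reject a good instrument.

At this speed, losing a 3.5 cm fall lengthens mixing roughly eightfold. That exceeds the three- to fivefold penalty for running at half speed, which is the sort of fault you're hoping to catch.

Reclamp the dispenser for each plate, measuring from the liquid surface. Then compare the plates at 0, 1.75 and 3.5 cm, each at 200, 400 and 800 rpm, with at least four additions per condition. A check at 200 rpm alone would be falsely reassuring, since a fall gives no benefit there. Repeats can scatter by several seconds, so fault the replacement only if it lags beyond that scatter at matched height and speed.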